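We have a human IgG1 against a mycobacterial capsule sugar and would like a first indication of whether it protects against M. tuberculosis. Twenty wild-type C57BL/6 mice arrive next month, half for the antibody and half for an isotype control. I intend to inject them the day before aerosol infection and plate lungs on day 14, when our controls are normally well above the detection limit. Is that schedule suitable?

Yes, keep day 14. That date becomes doubtful in mice whose Fcγ receptors have been replaced with human ones, because their lung burdens can be lower early on and leave less room to see protection. Those animals call for a harvest near three weeks and a second dose.

Your mice are wild-type, and giving them a human antibody does not change their receptors. Your established baseline therefore applies. Inject as planned, infect both groups in the same run, and compare their log10 lung counts at two weeks, making your routine check of control burdens.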